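Turning an activity down seldom turns it fully off. Plant cells with an estradiol-inducible gene for auxin production can express enough without estradiol to boost their growth into callus. Induction then seems useless, until comparison with cells lacking the construct shows that the control was already active. Any baseline that retains the machinery can mislead this way.

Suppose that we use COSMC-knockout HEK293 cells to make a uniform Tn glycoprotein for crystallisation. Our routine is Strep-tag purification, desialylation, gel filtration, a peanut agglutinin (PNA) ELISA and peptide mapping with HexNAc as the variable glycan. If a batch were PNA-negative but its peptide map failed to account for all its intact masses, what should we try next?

Our host, like the uninduced plant line, retains machinery that may work at a low level. It lacks a chaperone but still encodes the core 1 synthase, some of which possibly folds. Minor core 1 can escape PNA, and our search would overlook it, leaving us blaming purification. Evidence from different labs is mixed, so check as follows.

1. Inspect the intact spectrum for steps of 162.0528 Da above the all-Tn forms.
2. Repeat the search with Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) together on serine and threonine.
3. Confirm hits with the m/z 366.140 ion and electron-transfer fragmentation.
4. If core 1 must be eliminated, knock out the synthase, C1GALT1, and verify the new batch.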